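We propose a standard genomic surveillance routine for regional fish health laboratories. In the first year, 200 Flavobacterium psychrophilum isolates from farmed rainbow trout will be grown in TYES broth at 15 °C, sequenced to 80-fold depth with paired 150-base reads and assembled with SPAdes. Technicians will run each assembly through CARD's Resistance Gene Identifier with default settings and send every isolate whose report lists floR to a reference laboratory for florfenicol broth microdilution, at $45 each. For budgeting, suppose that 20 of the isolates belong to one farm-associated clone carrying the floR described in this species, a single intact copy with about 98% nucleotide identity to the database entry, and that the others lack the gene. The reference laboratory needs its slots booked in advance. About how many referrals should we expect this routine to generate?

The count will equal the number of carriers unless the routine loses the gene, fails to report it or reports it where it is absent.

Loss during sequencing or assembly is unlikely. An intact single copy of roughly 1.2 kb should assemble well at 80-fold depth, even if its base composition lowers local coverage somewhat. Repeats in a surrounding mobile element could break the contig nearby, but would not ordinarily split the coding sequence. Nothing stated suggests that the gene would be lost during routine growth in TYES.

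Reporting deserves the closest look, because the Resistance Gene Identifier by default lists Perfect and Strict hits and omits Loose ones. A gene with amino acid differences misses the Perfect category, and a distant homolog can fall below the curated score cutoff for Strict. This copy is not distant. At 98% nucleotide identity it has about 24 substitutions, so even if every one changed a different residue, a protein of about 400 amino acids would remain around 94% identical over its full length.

Such similarity establishes that the gene is floR, but predicting a Strict call requires the further, untested assumption that the cutoff leaves room for those differences. Strict is defined by a bitscore set separately for each gene. If that threshold lies near the reference protein's score against itself, a few substitutions could be enough to fail.

No calculation from percent identity reveals where it lies. Limited experimental evidence indicates that the floR variant in this species falls just below the cutoff and is classed as Loose, despite being full length and nearly identical. The default report omits it, and members of one clone will be omitted together.

The routine as written should therefore generate about zero referrals, although cutoffs can change between database versions. It should be amended to include Loose hits, retaining floR matches with at least 80% identity across most of the reference as a reasonable starting filter. One known carrier should be run first, with its bitscore compared against the pass score, to confirm how the installed version behaves. Once the amended routine detects it, the booking should be for 20 slots, at a total of $900.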